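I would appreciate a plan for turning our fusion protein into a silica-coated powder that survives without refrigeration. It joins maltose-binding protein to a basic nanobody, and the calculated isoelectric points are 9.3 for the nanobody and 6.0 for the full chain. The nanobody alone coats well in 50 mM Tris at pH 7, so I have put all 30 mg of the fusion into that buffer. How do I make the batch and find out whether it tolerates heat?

Plan around the full chain's value of 6.0. A fusion like yours can give essentially no filterable powder in Tris even when its basic partner behaves perfectly, probably because it attracts negatively charged silica poorly. My first choice is 50 mM glycine at pH 7.4, which can capture nearly all of such a protein. Experience with it is slight and the mechanism is unproven, so let a pilot decide.

First, prepare three 1 mL samples at 1 mg/mL. Exchange one thoroughly into the glycine, without Tris or additives. Leave another in Tris, and supplement the third with 20 mM calcium chloride in Tris, your best reserve option. Match each with a protein-free blank. Follow the pH closely, as glycine barely holds it.

Second, add prehydrolysed tetraethyl orthosilicate at 1:50 and allow one hour. Spin at 14,500 × g and rinse the pellets with water.

Third, measure the protein in the liquids and calculate capture as 1 − (mass in supernatant and rinse)/(starting mass). Trust this number over appearance. Magnesium, in particular, can give convincing precipitate while most of the fusion remains uncaptured.

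Fourth, scale up the winner. Harvest on a 0.7 μm glass-fibre filter, test the filtrate for escaped protein, wash, and dry for 24–48 hours. From 20 mg, anticipate around 50–70 mg of powder.

Fifth, with hydrofluoric acid precautions in place, combine equal volumes of 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9. Incubate each milligram of powder in 1 mL for an hour, then exchange the buffer. Allow for about 0.27 mg of protein per milligram, and compare actual recovery with input.

Last, challenge both powder and uncoated solution at 37 °C for seven days and, separately, at 95 °C for 2.5 hours. Release the coated samples and compare everything with unheated fusion by SDS-PAGE, circular dichroism, light scattering and nanobody binding.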